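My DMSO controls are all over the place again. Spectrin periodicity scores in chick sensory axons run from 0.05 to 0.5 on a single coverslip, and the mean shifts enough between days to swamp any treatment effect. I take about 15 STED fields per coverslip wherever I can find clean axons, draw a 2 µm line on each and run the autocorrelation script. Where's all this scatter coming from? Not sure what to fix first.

Fix the sampling first. A 2 µm line covers only about ten periods, so one gap or bright spot can swing the score, and spectrin order really does vary along and between axons. The daily shift is more likely to come from sample preparation or the microscope.

1. Measure more of each axon, in a consistent place. The lattice varies with maturity and distance from the soma, so fix the culture age and distance, and avoid growth cones and bundles. Start distally, since proximal stretches can score poorly even in healthy mouse sensory axons. Chick may differ, so compare near and far fields on one DMSO coverslip before settling on a zone. Choose axons in a tubulin channel, since picking clean spectrin can hide damage. Use a line as wide as the axon, and average the autocorrelations of five to ten consecutive 2 µm windows on about 20 axons per coverslip. Score the peak near 190 nm minus the neighboring trough.

2. Standardize fixation and staining, because weak labeling lowers the score. Use fresh 4% PFA in a cytoskeleton buffer at 37°C for 15 minutes, permeabilize afterward, and never let coverslips dry. Keep one antibody lot and mountant, and match DMSO across wells at 0.1% or less.

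3. Check the STED each session. Warm it up for an hour, check alignment on beads, and hold laser powers and pixel size (about 20 nm) constant. Focus in confocal to avoid bleaching.

To separate these, start with existing images and score several adjacent segments per axon. If neighbors disagree as much as different axons do, sampling dominates. Then image fresh fields on stored high-scoring and low-scoring coverslips in one session. If the gap disappears, suspect the microscope. If it persists, suspect the preparation, especially staining if scores track brightness.

Some daily variation will remain, so process and image DMSO alongside every treatment, blinded, and compare within each culture, using at least three or four independent cultures as your n. Include latrunculin A (try 5 µM for an hour) as a disruption control. If it still overlaps DMSO, try cultures a few days older, when the lattice is better established.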